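Tracking a hydroponic solution's depletion is meant to reveal what plants absorb. For manganese, I read, it overshoots badly: much of the metal leaves solution without entering the crop, possibly through precipitation or microbial oxidation.

Detergent-washed tissue pellets are supposed to measure aggregated protein. With mild washes, an actin-binding protein's signal probably comes mainly from normal molecules on the cytoskeleton, and can rank samples backwards. Both methods give one contributor credit for several.

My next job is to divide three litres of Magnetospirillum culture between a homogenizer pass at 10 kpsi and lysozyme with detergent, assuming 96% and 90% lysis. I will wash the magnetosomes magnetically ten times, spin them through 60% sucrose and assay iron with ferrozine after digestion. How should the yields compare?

My assay also pools every source of its signal. Total iron is my depletion figure, and leftover bacteria are my cytoskeleton, staying behind with the target. As with those pellets, the ranking could flip, with lysozyme apparently winning because it opens fewer cells.

Unopened cells can withstand the magnetic washes and pass through the sucrose, and only some 25–45% of their iron may be magnetite. With equal recovery, I calculate readings about 25–45% too high for lysozyme and 9–17% too high for homogenization, though neither range is validated. I'll measure lysis by cell counts and credit no difference that this bias could cover. Any product showing cells under the electron microscope gets disrupted and purified again before its iron assay.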